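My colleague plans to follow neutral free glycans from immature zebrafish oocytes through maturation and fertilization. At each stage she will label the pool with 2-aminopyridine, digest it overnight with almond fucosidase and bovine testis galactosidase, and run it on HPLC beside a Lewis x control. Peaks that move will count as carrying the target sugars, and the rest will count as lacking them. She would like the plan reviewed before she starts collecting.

The scoring rule needs changing. In fertilized eggs, glycans apparently capped with Galβ1-4Gal resist both enzymes, so their galactose and α1-3 fucose would go uncounted. The observation is only qualitative, and earlier stages remain an open question. Her Lewis x control lacks the cap and cannot reveal this failure. She should add LC-MS at every stage, flag peaks with more hexoses than the core and singly galactosylated antennae explain, and test both enzymes on a capped, fucosylated standard. Unless that validation or another structural method supports absence, she should plot unmoved, flagged peaks separately as "resistant, unresolved."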